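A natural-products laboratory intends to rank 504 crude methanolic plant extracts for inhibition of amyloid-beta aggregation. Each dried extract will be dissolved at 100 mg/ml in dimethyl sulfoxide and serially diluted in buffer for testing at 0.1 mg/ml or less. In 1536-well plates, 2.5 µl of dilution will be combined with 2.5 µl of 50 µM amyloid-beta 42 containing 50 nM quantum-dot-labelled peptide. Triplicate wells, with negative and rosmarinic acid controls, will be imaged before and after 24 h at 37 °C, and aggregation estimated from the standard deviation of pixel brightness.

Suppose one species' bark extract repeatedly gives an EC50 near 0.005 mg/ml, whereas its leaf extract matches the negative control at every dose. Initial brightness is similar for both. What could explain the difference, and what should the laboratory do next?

Dimethyl sulfoxide can affect amyloid aggregation at percent levels, but the extracts contribute at most 0.1%, and only 0.005% at the bark's EC50. The inactive leaf dilutions contain identical amounts, so solvent cannot explain the difference. Similar initial brightness also argues against quenching.

The bark most likely contains inhibitors that are scarce or absent in the leaves, plausibly tannins or other polyphenols, since plant organs differ greatly in chemistry. The laboratory should rank it as a hit, confirm reduced fibril formation by electron microscopy, and fractionate the extract, following activity with the same assay. Purified compounds can then be identified and their potency compared with rosmarinic acid.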